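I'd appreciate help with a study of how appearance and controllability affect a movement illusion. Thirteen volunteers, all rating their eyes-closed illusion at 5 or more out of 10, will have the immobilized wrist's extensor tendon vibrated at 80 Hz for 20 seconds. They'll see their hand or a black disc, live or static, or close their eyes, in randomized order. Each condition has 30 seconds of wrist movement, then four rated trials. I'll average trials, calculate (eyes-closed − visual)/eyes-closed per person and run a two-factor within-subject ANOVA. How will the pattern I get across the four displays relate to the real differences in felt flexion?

Baseline ratios suit physical measurements with a true zero and a denominator safely above it, so I'm asking whether these ratings qualify. Zero reasonably means no illusion, and everyone's baseline is at least 5. The ratios therefore can't explode, and one person's rating point counts at most twice another's. Each person's four displays also share one denominator, so the conversion can't create a difference between equal ratings. Changing the group pattern would require people with low and high baselines to respond in substantially opposing ways, which I have no reason to expect.

I also wonder whether rating steps represent equal steps in sensation. Probably only approximately, but uneven spacing preserves each person's ordering. It would mainly affect a small interaction or scores piled against an endpoint, and these baselines leave good room for suppression.

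I'd expect your pattern to track the real differences in felt flexion, with the direction reversed: larger values mean a weaker illusion. Zero means the same as eyes closed, one means abolition, and negative values mean enhancement. With a baseline of 8, ratings of 2 and 6 become 0.75 and 0.25. Run the ANOVA as planned and read its effects as differences in proportional suppression of the reported illusion.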